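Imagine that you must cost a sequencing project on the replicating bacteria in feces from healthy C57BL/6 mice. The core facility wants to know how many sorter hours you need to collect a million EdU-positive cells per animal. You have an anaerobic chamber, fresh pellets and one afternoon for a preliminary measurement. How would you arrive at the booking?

Most people would first label the cells in their own diluted fecal supernatant. That yields essentially no positives, however long you sort. Instead, mix the supernatant 1:1 with reduced BHI, which labels nearly as well as pure broth, and incubate anaerobically with 20 µM EdU for three hours at 37°C. Measure the labeled fraction, subtracting clicked no-EdU background. Unlabeled taxa may still replicate, and enrichment must be judged against the whole incubated community, so budget for sequencing that too. Then book a time equal to one million divided by the product of labeled fraction, event rate and recovery.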